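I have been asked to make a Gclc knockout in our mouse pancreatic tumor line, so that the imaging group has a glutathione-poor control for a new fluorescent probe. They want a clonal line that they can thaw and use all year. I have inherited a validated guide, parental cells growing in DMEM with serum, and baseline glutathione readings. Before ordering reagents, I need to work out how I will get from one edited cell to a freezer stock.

My first instinct is ferrostatin-1, given that GPX4 runs on glutathione. But apoptosis is the main killer of GCLC-null pancreatic cancer cells, so that untested option probably would not be enough. My second instinct is glutathione ethyl ester, but I have no grounds to assume it would actually raise their glutathione.

I will order plain reduced glutathione and β-mercaptoethanol instead, for use at 3 mM and 100 µM. For 50 mL of medium, that means dissolving 46 mg of glutathione in water on the day and adding 91 µL of 55 mM β-mercaptoethanol. I must not skip the second bottle. With just glutathione, four days of growth would reassure me, and two weeks later I would have scarcely a colony.

Both stay in for sorting, expansion and everyday culture. I will also begin at transfection and feed every second or third day, though that is only a precaution. A thriving pool will tell me little, since unedited neighbors prop up the knockouts. I will hold the plates for tiny latecomers, then sequence and blot them. Their internal glutathione should remain depleted despite the supplements, which suits the imaging group, though I will measure it.

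The evidence covers just a couple of lines and is inconsistent across labs, so my mouse cells need their own test. I will wash out the supplements and split the cells among plain medium, the full recipe, 20 µM Q-VD-OPh and 10 µM vitamin E, with a ferroptosis-positive control beside them. Over 96 hours I will read viability and BODIPY C11 oxidation. I predict complete survival with the recipe, some with the caspase inhibitor and no benefit from vitamin E. If I see lipid oxidation and vitamin E rescue, I will add ferroptosis protection.

If the imagers want another medium, I will plate 1,000–3,000 knockout cells per 60 mm dish in each formulation and let colony counts on days 10 and 17 decide.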